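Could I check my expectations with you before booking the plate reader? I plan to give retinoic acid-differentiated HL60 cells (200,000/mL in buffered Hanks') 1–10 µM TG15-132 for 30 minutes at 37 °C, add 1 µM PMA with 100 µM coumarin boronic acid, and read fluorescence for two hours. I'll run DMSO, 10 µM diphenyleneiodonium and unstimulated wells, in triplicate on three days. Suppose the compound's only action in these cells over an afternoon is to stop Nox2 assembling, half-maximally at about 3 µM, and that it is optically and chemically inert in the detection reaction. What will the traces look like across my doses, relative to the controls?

I start with what the reader sees: fluorescent hydroxycoumarin, which accumulates as the boronate is oxidised, here mainly by hydrogen peroxide formed from Nox2 superoxide. Inhibition should therefore lower the slope. The probe reacts slowly with peroxide, so I expect some initial upward curvature, and fluorescence can keep climbing after the burst fades.

Could anything else give that signal? Hypochlorous acid from myeloperoxidase also oxidises boronates, but it depends on the same Nox2-derived peroxide and should fall with it. Peroxide from other sources would have to rival the PMA burst to hide inhibition, which is unlikely, and the unstimulated wells will show that background.

Could dying cells mimic inhibition? I would need to lose roughly half the responding cells at 3 µM, but your premise excludes killing, just as it excludes quenching and scavenging. The 30-minute pretreatment also puts the compound in place before PMA triggers assembly. If it did nothing to Nox2, its traces would simply overlie DMSO.

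So I expect a fan of rising curves, with DMSO steepest, diphenyleneiodonium and unstimulated wells nearly flat, and your doses ordered between them. Assuming a Hill slope of one and output proportional to assembled enzyme, background-subtracted slopes should be roughly 75% of DMSO at 1 µM, 50% at 3 µM and 25% at 10 µM. Even the top dose should remain visibly above diphenyleneiodonium. I would compare slopes over the same near-linear window after the lag, and go ahead with the booking.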